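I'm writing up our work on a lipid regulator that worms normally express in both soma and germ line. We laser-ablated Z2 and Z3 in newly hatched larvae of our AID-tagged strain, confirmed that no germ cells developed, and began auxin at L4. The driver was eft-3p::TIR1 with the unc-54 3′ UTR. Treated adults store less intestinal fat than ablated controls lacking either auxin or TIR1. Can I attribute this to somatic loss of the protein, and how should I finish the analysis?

Yes, you can. The usual worry with this driver is that it may also deplete the target in germ cells, letting a germline effect pass for a somatic one. Your animals had no germ cells when treatment began, so that explanation is unavailable.

Finish with the standard analysis.

1. Confirm that auxin lowers the tagged protein in somatic tissues, relative to tagged animals without TIR1.
2. Quantify fat in age-matched animals with identical staining and imaging settings, scoring blind.
3. Compare treated animals with both ablated control groups across independent experiments. Keep all groups ablated, because germline removal itself changes fat storage.
4. Report that the protein is needed in the soma to maintain fat stores in animals lacking a germ line.

This claim requires no germline-specific driver. If you later extend it to intact worms, measure the protein in their germ cells and compare germline-only with single-tissue somatic depletion. Reports of germline depletion by eft-3p::TIR1 are limited and vary among labs, so you would need to check your own strain.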